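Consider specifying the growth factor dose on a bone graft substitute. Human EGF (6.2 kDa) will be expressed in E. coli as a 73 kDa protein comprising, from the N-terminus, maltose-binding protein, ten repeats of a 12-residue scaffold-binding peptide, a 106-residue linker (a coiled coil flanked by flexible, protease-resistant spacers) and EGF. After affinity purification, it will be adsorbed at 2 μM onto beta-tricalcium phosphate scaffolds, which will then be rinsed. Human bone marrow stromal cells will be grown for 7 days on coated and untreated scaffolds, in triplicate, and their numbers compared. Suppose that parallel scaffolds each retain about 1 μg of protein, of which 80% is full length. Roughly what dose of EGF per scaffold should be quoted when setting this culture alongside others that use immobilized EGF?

The 1 μg is mostly carrier, so we need to count the molecules that bear EGF. Because EGF is at the C-terminus and purification presumably uses the N-terminal maltose-binding protein, the shorter species will mostly have lost it. That leaves 0.8 μg of a 73 kDa protein, or about 11 pmol, with one EGF per molecule.

Could a partner ten times its size obstruct or misfold the EGF? Geometry matters more than mass here. EGF is a compact domain that generally tolerates N-terminal extensions, and the long, flexibly jointed linker should keep it clear of both carrier and ceramic. Its three disulfides are not guaranteed to form correctly in E. coli, but maltose-binding protein tends to keep its passengers soluble, and oxidation can continue during purification. Activity would have to fall severalfold to upset a rough comparison between immobilized systems, whose accessibility already varies considerably, and nothing here points to such a loss. A soluble dose-response against native EGF would let you state potency separately.

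I would quote roughly 70 ng of EGF equivalent, or 11 pmol, per scaffold, from 1 μg × 0.8 × 6.2/73. Describe this as the amount retained at the start of culture, delivered in about 1 μg of total protein. Give the scaffold dimensions and, if known, its surface area, since other immobilized doses are often expressed per unit area. The 2 μM is only the coating concentration and belongs in the methods.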